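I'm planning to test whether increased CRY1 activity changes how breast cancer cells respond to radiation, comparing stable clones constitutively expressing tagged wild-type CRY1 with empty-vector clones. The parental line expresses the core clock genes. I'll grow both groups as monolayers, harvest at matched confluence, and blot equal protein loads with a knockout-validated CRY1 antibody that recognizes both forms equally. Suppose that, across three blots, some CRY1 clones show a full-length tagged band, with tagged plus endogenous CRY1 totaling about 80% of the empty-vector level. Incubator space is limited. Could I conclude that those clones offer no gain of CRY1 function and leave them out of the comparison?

Your blot should measure total CRY1 fairly. The antibody is validated and sees both forms equally, the tagged protein is full length, and matched confluence and repeated blots make a density or loading artifact unlikely. The harder question is whether 80% of the control amount means no added function.

CRY1 represses CLOCK–BMAL1, which drives transcription of endogenous CRY1 as well as CRY2 and the PER genes. An active transgene should therefore push down the endogenous protein you are adding into your total. A sum near or somewhat below the control level could reflect a weak transgene, but it could also come from a working one that has suppressed the native gene. Lower PER and CRY2 levels could also change CRY1's stability and the complexes it forms, so equal amounts need not mean equal activity.

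Timing differs between the groups too. If the clock runs in your line, which expression of its genes makes possible but does not prove, CRY1 in the empty-vector cells rises and falls. Your transgene is transcribed regardless of phase. If plating or feeding partly synchronizes the cultures, you may be comparing it with a control near its peak, and three harvests on the same schedule would repeat that bias. If the cells are unsynchronized, the blot averages their peaks and troughs. Either way, a clone at 80% could hold considerably more CRY1 than a control cell does at its trough, maintaining repression when it would normally lift. That could matter for the radiation response.

So you cannot conclude that these clones lack a gain of function, and dropping them on this basis risks discarding ones in which the transgene is working. Keep them, as frozen stocks if space is tight, and choose which to irradiate by comparing CLOCK–BMAL1 target transcripts, such as DBP and PER2, with empty-vector clones across a day after synchronization.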